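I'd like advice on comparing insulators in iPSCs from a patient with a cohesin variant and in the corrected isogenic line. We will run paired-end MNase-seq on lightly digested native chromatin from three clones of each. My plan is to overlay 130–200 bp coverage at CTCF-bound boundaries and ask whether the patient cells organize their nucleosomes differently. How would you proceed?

CTCF sites can yield central fragments long enough to enter your nucleosome window. They average roughly 122–137 bp, though that is known for just one iPSC line and its neural progeny. Chart length against position in both genotypes. If they overlap your window, compare flanks at about 162–188 bp and the center separately, since long fragments could miss fragile nucleosomes. Labs' findings diverge on what occupies that center, so run H3 ChIP at two digestion levels and genotype-matched CTCF ChIP before calling any difference nucleosome or CTCF loss.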